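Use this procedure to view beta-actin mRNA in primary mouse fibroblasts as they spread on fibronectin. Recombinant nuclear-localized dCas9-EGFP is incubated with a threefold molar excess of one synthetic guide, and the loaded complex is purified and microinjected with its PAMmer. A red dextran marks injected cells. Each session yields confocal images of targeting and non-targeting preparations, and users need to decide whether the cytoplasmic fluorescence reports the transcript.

Guide shortage arises when cells make more dCas9 than their guide supply can load, as can happen with a CMV promoter and one U6 cassette. Here the protein enters the cell already loaded, and the cell makes no more. Tandem cassettes and inducible expression have nothing to correct, so follow the ordinary procedure.

1. Inject equal amounts of targeting and non-targeting complex, because protein dose affects background.
2. Image both groups at the same interval after injection and with identical settings, so that they have had equal time to redistribute the label.
3. Outline the nucleus and cytoplasm of healthy dextran-positive cells. Exclude damaged cells, since leaky nuclei can mimic export.
4. Subtract background from both mean intensities and divide the cytoplasmic value by the nuclear value. A ratio above the control is consistent with binding to mRNA.
5. Fix a dish and check overlap with beta-actin smFISH, because location alone does not identify the bound RNA.
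6. Compare actin RNA and protein staining with uninjected neighbors to make sure that labeling leaves expression unchanged.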